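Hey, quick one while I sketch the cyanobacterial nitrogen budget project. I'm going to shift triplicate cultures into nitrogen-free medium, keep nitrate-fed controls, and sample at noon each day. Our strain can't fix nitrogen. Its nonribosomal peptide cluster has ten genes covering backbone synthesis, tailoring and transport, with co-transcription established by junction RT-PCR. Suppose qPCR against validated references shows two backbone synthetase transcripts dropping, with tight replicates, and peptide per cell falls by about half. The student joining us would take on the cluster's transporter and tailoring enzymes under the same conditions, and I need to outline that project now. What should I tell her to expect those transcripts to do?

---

The simple prediction is that genes transcribed together fall together. Validated references and tight replicates make the synthetase decline credible, and noon sampling controls for time of day. The peptide adds little information about the other genes, though. One residual division after synthesis stops would halve the amount per cell, as could export or reduced precursor supply.

The prediction therefore rests on the junction RT-PCR. That assay shows that some RNA spans each boundary, but it could be positive even if only a few percent of a gene's transcripts arrived by readthrough. It does not exclude internal promoters, or show which promoters dominate during starvation.

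Scale matters here. Each synthetase module takes about three kilobases, so a ten gene cluster probably spans tens of kilobases. At a few tens of nucleotides per second, polymerase needs on the order of ten to thirty minutes to cross it, while many bacterial messages decay within minutes. The cluster's RNA probably exists largely as segments whose abundances can differ, and a twofold change in local stability could cancel a twofold drop in shared transcription. Nitrogen starvation in a strain unable to fix nitrogen also changes NtcA activity, sigma factor use and translation, giving ample opportunity for such differences. Two backbone genes are consequently a weak guide to transport and tailoring.

She should be told that the direction is still open. A decline is plausible, but there is a substantial chance that some of her transcripts will stay level or rise while the synthetases fall, and that would not imply a failed assay. Outline the project as a test of whether the cluster responds uniformly, measuring each transporter and tailoring gene separately alongside the two synthetases in the same RNA samples.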